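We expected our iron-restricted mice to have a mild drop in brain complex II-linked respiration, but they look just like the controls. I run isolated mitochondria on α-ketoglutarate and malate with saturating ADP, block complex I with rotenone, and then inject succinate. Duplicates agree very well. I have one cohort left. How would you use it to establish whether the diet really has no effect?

Use it to compare the diets with glutamate present. Even after rotenone, α-ketoglutarate can suppress succinate respiration enough to hide a mild deficit, probably by promoting oxaloacetate, which inhibits complex II. Glutamate helps remove that inhibitor.

Leave out α-ketoglutarate and begin with 10 mM glutamate and 2 mM malate. Follow with 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, then compare plateaus. The diets may still match, but your close duplicates cannot rule out inhibition shared by both groups.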